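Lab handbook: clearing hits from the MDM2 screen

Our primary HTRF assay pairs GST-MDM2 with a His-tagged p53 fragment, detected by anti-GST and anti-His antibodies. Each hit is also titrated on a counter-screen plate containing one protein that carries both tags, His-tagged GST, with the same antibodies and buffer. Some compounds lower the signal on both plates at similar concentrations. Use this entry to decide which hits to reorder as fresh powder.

1. Check what the control protein is. When a counter-screen contains the target or a close relative, real binders can lower its signal, and rejection must await a tag-only control. Ours is already tag-only, with no MDM2, p53 or relative of either, so the usual reading applies.

2. Calculate R = 10,000 × emission at 665 nm / emission at 620 nm for each well. Look at the donor counts too, because a ratio can conceal optical interference.

3. Convert to percent inhibition, 100 × (Rvehicle − Rcompound) / (Rvehicle − Rbackground), using each plate's own controls. This puts both curves on one scale.

4. Reject compounds that inhibit both plates at comparable concentrations. They suppress the readout with neither partner present, which points to the tags, antibodies or optics. No further counter-screen is needed.

5. Reorder hits that leave His-GST flat. Their binding site is still unknown, so continue with direct binding to GST-free MDM2, native co-immunoprecipitation normalised to recovered bait, and a cellular activity assay.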